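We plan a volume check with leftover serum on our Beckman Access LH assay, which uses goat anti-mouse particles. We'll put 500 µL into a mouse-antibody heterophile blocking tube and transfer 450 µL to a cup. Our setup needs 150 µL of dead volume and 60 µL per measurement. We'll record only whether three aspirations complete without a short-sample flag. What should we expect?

You are adding a material that the assay's reagents can bind, which can distort a measurement. On Access LH, these tubes make a minority of sera read 2 to 40 times too high, probably through the mouse antibodies interacting with the particles.

For that to mislead you, though, your conclusion would have to depend on the concentration reported. You are recording only whether there is enough liquid, and the probe draws the same amount whatever signal develops afterwards.

Three measurements take 180 µL, which with the dead volume makes 330 µL. You have 120 µL to spare, so expect all three aspirations to complete, and run the check as written.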